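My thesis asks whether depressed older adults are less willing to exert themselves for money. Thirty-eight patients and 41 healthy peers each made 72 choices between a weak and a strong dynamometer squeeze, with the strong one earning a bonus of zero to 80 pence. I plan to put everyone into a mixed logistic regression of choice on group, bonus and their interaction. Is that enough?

That model may not absorb people who always choose the strong squeeze. They can be about three times as common among patients, making that group seem keener at small bonuses and hiding the others' deficit at large ones. Evidence is mixed, so check your sample.

Count always-strong and always-weak choosers separately by group, and compare frequencies using Fisher's exact test. Report contrasts at each bonus with and without them, naming the primary analysis beforehand. Exclusion itself shifts the means, so if the answers differ, report both how many never varied and how the rest compare.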